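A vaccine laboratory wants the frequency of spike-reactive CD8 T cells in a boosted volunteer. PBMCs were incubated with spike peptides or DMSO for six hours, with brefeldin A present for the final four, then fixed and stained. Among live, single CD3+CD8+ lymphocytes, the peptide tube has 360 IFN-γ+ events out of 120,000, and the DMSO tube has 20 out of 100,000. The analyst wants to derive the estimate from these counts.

Begin with the ways a cell in the CD8 gate can become IFN-γ positive.

1. It may recognise a peptide. Call the fraction of the gate that does so and makes IFN-γ s. This is the quantity we want.

2. It may make cytokine spontaneously or stain nonspecifically. Call this fraction b, and assume it is the same in both tubes, which share cells, solvent and handling.

3. It may be activated by its neighbours. In cultures lasting around 24 hours, IFN-γ from true responders recruits MAIT, γδ and NK cells. The CD3 gate removes NK cells, but most MAIT cells express CD8. If they form a fraction f of the gate and a fraction m of them are recruited, they add f × m. Any recruited CD8+ γδ cells add a similar term.

4. The peptide tube therefore reads approximately P = s + b + f × m. The DMSO tube has no peptide response to recruit anything, so it reads D = b.

5. Subtraction gives P − D = s + f × m. After a day of stimulation, the last term can exceed s. CD69 gating would retain it too, so those lineages would have to be excluded before gating CD8.

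6. These cells were fixed at six hours. Bystander IFN-γ takes longer to develop and is negligible up to about eight hours. Thus m is effectively zero, and s = P − D. The ordinary gates and background subtraction are appropriate.

7. The counts give P = 360/120,000 = 0.30% and D = 20/100,000 = 0.02%.

8. The difference is s = 0.30% − 0.02% = 0.28%.

Report that 0.28% of this volunteer's CD8 T cells made IFN-γ in response to spike peptides. No additional lineage stains or corrections are needed for this estimate.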